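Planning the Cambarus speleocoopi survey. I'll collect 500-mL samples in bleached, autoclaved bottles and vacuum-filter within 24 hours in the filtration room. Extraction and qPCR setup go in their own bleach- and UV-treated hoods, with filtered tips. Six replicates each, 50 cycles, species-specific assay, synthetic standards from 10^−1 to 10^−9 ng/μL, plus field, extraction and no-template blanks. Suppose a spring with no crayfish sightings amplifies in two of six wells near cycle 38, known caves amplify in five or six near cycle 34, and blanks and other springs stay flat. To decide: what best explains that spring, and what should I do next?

The best explanation is a small amount of real C. speleocoopi DNA in the spring water, probably from a population in the groundwater feeding it. Record the spring as a probable new detection, sequence the positive products and resample.

The pattern fits a dilute source. Four cycles later than the known caves means roughly 10- to 20-fold less template, although quantification is poor this close to the detection limit. Two positives in six corresponds to roughly 0.4 amplifiable copies per well, so most wells should be empty by chance. The lack of sightings counts for little, because cave crayfish can live in passages nobody can enter.

Could it be carryover from a cave sample or a concentrated standard? A few stray molecules would give a similarly late signal, but they would have to reach two wells from this one spring while missing the field, extraction and no-template blanks and every replicate from the other springs. Contaminated equipment, reagents or plate setup would tend to scatter positives among those many negative wells. With bleached bottles, separate work areas and filtered tips as well, carryover is an unlikely explanation and does not change the reading.

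Next, confirm the amplicon's identity by sequencing, as is usual for a new locality. Collect at least three independent bottles on each of two further visits, with the same blanks, and filter a larger volume, perhaps 1–2 L, to lift the copy number per well. Repeat detection would establish the record more firmly, while a single negative bottle would mean little at this concentration. Because DNA travels with the water, direct trapping and visual searches at the spring outlet and any accessible caves or wells in its recharge area.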